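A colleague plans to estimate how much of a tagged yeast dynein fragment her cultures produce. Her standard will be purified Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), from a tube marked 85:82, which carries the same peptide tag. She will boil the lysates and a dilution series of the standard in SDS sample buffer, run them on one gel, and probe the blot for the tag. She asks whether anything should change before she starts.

The plan is sound, and the standard suits it.

This particular fusion does cause trouble when an experiment depends on its binding state. Its boundaries put the stalk helices in the weak 89:82 register, whatever the tube says. When folded, it holds microtubules about ninefold less tightly than Dyn1 3097–3220 grafted onto SRS's own coiled coil, and it recruits less She1. An assay needing strong binding would call for that graft, or for 3019–3309 cross-linked through K3077C/A3250C in non-reducing buffer.

Here, however, the protein is boiled in SDS before anything is measured. Denaturation removes the alignment of the helices, and the antibody reports how much tag is on the membrane. The affinity that the folded protein had for microtubules contributes nothing to the band, so a new construct would not improve the estimate.

She should load known molar amounts, keep the lysate signals within the linear range of the standard curve, and run the blot with the protein she already has.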